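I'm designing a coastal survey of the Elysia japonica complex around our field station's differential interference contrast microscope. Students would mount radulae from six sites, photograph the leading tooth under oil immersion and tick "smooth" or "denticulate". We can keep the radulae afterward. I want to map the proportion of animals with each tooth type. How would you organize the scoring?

Have the students save the radulae for scanning electron microscopy, because even good light optics can miss fine denticles. Also look beyond the leading tooth. For unknown reasons, an individual Elysia aowthai can have both edge types, and a little evidence shows older teeth bearing denticles when the leading one appears smooth. Require inspection of every clean, intact edge in both limbs, with coverage noted, before anyone ticks "smooth". Add a "mixed" box with images and positions. Map those three categories, and don't treat them as species on denticulation alone.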